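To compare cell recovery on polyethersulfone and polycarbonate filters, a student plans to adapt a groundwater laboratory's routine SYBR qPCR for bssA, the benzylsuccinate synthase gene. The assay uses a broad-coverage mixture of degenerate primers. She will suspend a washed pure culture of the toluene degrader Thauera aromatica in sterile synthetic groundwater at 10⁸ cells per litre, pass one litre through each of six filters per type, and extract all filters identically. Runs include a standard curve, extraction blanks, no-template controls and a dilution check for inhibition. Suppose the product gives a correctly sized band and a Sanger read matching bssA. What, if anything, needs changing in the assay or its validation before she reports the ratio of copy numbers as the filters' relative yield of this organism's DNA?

I need the ratio of measured copies to track the ratio of DNA recovered. Degenerate primers are my first concern, since only part of the mixture will match this organism well and absolute counts could be biased. But both filter types receive the same strain, so a constant bias cancels, as does the number of bssA copies per cell. The standard curve covers amplification efficiency.

Could primer dimers or exhaustion of the matching primers distort the SYBR signal? Each filter receives 10⁸ cells. Assuming 10% recovery, a 100 µL eluate and 2 µL per reaction, I get about 2 × 10⁵ copies. That should cross threshold well ahead of dimers, which the no-template controls would reveal. Primer depletion mainly lowers the plateau, and any effect on quantification would show in the standards and dilutions.

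A band and a Sanger read would not rule out mixed products from a groundwater community. Here, though, there is one genome in sterile water and an abundant target, so together they are good evidence that the signal is bssA.

Could saturation hide a difference? The cells contain roughly 0.5 µg of DNA, comfortably below ordinary extraction capacities. Their combined footprint is about 1–2 cm², less than even a 25 mm filter's working area. Washing removes most free DNA.

The membranes could carry different amounts of inhibitor into the extracts, which would not cancel, but the dilution check tests that. They could also release DNA differently during extraction, but that is part of the yield she intends to report.

I see nothing that needs changing in the assay or its validation. She should run it as planned and report the ratio as the filters' relative yield of T. aromatica DNA.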